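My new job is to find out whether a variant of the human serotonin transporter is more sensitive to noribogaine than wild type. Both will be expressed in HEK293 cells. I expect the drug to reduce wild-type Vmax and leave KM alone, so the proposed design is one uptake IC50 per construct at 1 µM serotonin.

I should measure each construct's IC50 far below and well above its own KM, with and without 10 minutes of serotonin preincubation, holding drug exposure time fixed. For a KM near 2 µM, that means 0.1 and 10 µM. Despite its steady-looking KM, wild type becomes about threefold more sensitive with high serotonin present before and during uptake, so one concentration could confuse different substrate saturation with different sensitivity. I can't assume the variant shifts likewise. I'll run all four curves per construct and compare at matched multiples of KM and matched preincubation.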